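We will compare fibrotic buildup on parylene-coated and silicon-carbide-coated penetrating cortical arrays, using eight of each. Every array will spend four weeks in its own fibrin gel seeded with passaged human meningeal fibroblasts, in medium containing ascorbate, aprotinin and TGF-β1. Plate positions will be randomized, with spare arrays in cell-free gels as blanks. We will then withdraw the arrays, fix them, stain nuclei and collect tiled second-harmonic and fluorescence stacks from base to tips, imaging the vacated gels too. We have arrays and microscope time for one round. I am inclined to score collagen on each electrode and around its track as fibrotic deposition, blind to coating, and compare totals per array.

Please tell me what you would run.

Your choice of matrix makes collagen a credible readout. Fibrin gives very little second-harmonic signal, and passaged fibroblasts should bring almost no tissue collagen with them, so fibrils seen at four weeks can reasonably be treated as new deposition. The coatings have optical properties of their own, since parylene can fluoresce and silicon carbide or its interfaces may generate some harmonic signal. Your cell-free arrays should reveal those backgrounds, which are also unlikely to look fibrillar.

A coating also affects how firmly tissue sticks during withdrawal, so a slippery array could emerge clean while leaving a substantial sheath behind. That would mislead if you scored only the electrodes, but imaging the vacated tracks recovers the missing material. TGF-β1 and ascorbate will promote collagen throughout the gel and could narrow a modest coating difference. They act equally on both groups, however, and reducing them risks leaving too little to measure. A null result would simply apply to strongly fibrotic conditions.

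The less protected risk is that TGF-β1 also makes fibroblasts contractile. Aprotinin slows fibrin digestion but does not stop cells pulling, and over four weeks a gel can detach from its well and shrink around or away from the shanks. Collagen made elsewhere could then be packed against an electrode and scored as local buildup. I cannot say how likely this is at your cell density, but the blanks will not contract, and a few collapsed gels would weigh heavily in your only round.

I would run the comparison with one change, casting every gel into a fixed porous ring or mesh rim so that it stays anchored. Then score blind as you propose, summing electrode and track collagen into one total per array and comparing eight with eight.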